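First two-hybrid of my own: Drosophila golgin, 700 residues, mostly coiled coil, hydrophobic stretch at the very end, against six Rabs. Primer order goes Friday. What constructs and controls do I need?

Make the golgin with and without its hydrophobic end, which is probably a membrane anchor. Rabs usually bind the coiled coil, but tail-anchored proteins can work in GAL4 two-hybrid and trimming the anchor can lose interactions, so full length is worth one extra reverse primer. I'd use the golgin as prey, since coiled coils often autoactivate as bait.

1. In pGADT7, make the full-length protein through its native stop codon and the whole cytoplasmic region, ending just before the predicted helix, plus three fragments of about 300 residues overlapping by about 100. Cut at predicted coil breaks where possible.
2. In pGBKT7, make each Rab GTP-locked (the Q to L equivalent of Ras Q61L) and GDP-biased (S or T to N, like Ras S17N). Remove the C-terminal prenylation cysteines from all of them.
3. Test every bait against empty prey and every prey against empty bait. Include p53 with T antigen as a positive, lamin with T antigen as a negative, and ideally a known effector for each Rab. If only the full-length golgin scores, check specificity with an unrelated tail-anchored Golgi prey.

Put baits in Y2HGold and preys in Y187, mate, and select on -Leu/-Trp. Spot tenfold dilutions on -Leu/-Trp/-His and on quadruple dropout, reading after three to five days at 30°C. Titrate 3-AT from 1 to 10 mM for leaky baits. A convincing effector prefers the GTP form, and negatives need Myc and HA blots to check expression.

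Before Friday, check reading frames, stop codons and internal restriction sites. Also ask around for existing fly Rab mutant plasmids, which could save you all the mutagenesis.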